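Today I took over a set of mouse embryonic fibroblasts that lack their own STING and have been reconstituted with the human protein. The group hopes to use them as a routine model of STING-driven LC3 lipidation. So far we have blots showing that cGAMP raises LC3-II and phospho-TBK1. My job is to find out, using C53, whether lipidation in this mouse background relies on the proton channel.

The protein is human, which matters because I couldn't assume C53 works on mouse STING. My biggest decision is when to add it. Combined with cGAMP, it can leave STING caught in pre-Golgi puncta that still switch on TBK1. I'd get a convincing blot merely by keeping STING from the vesicles where most lipidation occurs. Preincubation is out too, since C53 makes similar puncta unaided.

First, I'll pick a low-expressing clone to keep transport synchronous. I'll give cGAMP, fix at 0, 30, 60, 90 and 120 minutes, and stain STING, LC3 and GM130. TGN46 is unsuitable because it leaves the Golgi when STING is activated.

Second, I'll calculate Golgi-overlapping STING intensity over total STING intensity, cell by cell. I want the maximum, before LC3 puncta appear. My starting guess for fibroblasts is 30–60 minutes.

Third, for the real run, I'll apply cGAMP in digitonin buffer for 5–10 minutes and return the cells to plain medium. At my chosen time I'll add C53 and leave it there. I mustn't drift late, because lipidation plateaus by two hours and won't reverse, making the channel look dispensable.

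Fourth, I'll lyse about two hours after stimulation and blot for LC3 and phospho-TBK1. My controls will be cGAMP alone, C53 alone and both from the start.

Fifth, I'll check on sister coverslips that STING gets into and out of the Golgi with delayed C53. That takes the confocal, since the vesicles huddle beside the stacks. Trapping has been seen in only a few lines, and other labs' results conflict, so I'll look at the co-treated cells too.

Finally, I'll watch lyso-pHluorin at 60–120 minutes, when channel block should nearly eliminate its bright puncta. If lipidation also disappears while transport and phosphorylation survive, I'll report support for channel dependence, noting that other drug effects remain possible.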